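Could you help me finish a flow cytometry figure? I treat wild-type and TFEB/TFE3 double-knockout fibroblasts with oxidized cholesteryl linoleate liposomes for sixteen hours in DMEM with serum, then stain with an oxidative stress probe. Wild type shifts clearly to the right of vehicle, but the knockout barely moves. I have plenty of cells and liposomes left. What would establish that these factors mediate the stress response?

Most people would put TFEB back and look for the shift to return. However, rescue could simply restore uptake. These knockouts can take in less even in serum-rich medium, with lower dextran accumulation and no detectable rise in cholesterol after liposome treatment. Your quiet cells may have received very little lipid. Evidence for this is slim and other groups' experience varies, so find out in your own cultures.

Begin by titrating liposomes over several incubation times, pairing each condition with vehicle and pushing the knockout higher. Wash, then measure total cholesterol. Your load is treated minus vehicle cholesterol, each divided by milligrams of protein. Include early harvests, since later ones mix uptake with retention, and image labeled cargo to see that it reaches lysosomes.

In parallel, run a short dextran pulse using a dye unaffected by pH. Keep detector settings identical, with wild type on scale, and make sure the knockout, which will probably be dimmer, clears autofluorescence.

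Next comes the decisive change. Pick concentrations that load the two lines equally, at several levels if possible. Keep your sixteen hours unless concentration alone cannot do it, because stress also depends on duration. Test each vehicle dose for toxicity. Keep your original equal-dose condition too, which will suffice if its loads turn out to agree.

Repeat the cytometry, measuring load in matching wells, and fit probe response = genotype + load + genotype × load over the shared range. Overlapping curves suggest that delivery accounts for your figure. A lower knockout curve supports a role after internalization. If you find no shared range, report that question as unanswered, and try different delivery or acute depletion in preloaded cells.

Finally, check that the lipid sends the factors into wild-type nuclei and induces their target genes. If it does neither, mediation becomes harder to defend.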